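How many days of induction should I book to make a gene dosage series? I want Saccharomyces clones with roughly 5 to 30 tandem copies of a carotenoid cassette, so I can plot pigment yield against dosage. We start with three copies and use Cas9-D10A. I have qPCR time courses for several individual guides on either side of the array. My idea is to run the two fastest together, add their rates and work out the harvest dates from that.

You cannot get those dates by adding solo rates. Two strong nicks may fall short of their sum or produce no expansion, leaving the top of your series empty. A strong nick with a moderate partner can instead reach roughly two to three times the sum. Choose an unequal pair and measure its rate before booking anything.

1. Rank your guides by measured expansion. Take the fastest, and find a different guide on the other flank with a third to half its rate. Add a weak candidate, since even a nearly silent guide can be a powerful partner.
2. Keep a replication origin inside the repeat if you can, because it helps expansion.
3. Run each single guide, each pair and a no-guide control in the finished carotenoid strain. Rankings from another construct may mislead you, because position affects strength.
4. Induce at least three replicates for about three days and measure mean copies by qPCR. Sum log2(final density / initial density) over passages to get generations, then calculate rate = (final copies − initial copies) / generations.
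5. Calculate synergy = pair rate / sum of solo rates. Check the interaction with two-way ANOVA, corrected for multiple comparisons. Select the pair by absolute rate, because very small solo rates can make the ratio look impressive. If expansion stalls, try a weaker guide on one side.

You can now estimate generations needed = (target copies − 3) / measured pair rate. Divide that by the generations per day under induction to get days. Treat this as a forecast and sample along the way, because the rate may change. One nick may be enough for the low end of your series.

Isolate clones, measure their individual copy numbers and confirm tandem structure with long reads. Choose production clones by pigment yield, which can peak at intermediate dosage.

The pairing rule rests on limited yeast data and gives no optimal ratio, so do not skip the pilot.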